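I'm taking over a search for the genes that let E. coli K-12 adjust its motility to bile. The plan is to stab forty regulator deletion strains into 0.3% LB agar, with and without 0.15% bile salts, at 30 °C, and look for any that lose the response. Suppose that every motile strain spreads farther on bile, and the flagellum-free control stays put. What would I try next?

Before ordering more mutants, I should notice that the stimulus is an ingredient of the assay itself. When a treatment alters a step that produces the readout, every sample can seem to respond. Screens against dormant malaria parasites have a related weakness: damaged parasites count as survivors until cleared, and doses toxic to the host liver cells can look ineffective, possibly because clearance stalls.

My corresponding step is getting through agar. As little as 0.1% bile salts can soften a 0.3% gel, which probably helps any swimmer along. I might be hunting a gene for a property of the plate. The stationary control is no reassurance, since it could stay put in softer agar too.

So I'll first establish whether the parent responds at all. I'll grow it to mid-log with and without bile, wash gently, stab identical bile-free plates immediately, and measure early. Because a response could fade on those plates, I'll also film cells still in their broths, scoring speed and motile fraction. If either test shows a reproducible difference, I'll rescreen the mutants with that test.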